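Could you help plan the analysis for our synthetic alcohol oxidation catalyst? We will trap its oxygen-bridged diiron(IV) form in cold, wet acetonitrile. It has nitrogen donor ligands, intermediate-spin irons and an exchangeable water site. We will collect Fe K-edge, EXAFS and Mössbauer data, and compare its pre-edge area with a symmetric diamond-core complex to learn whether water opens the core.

That exchangeable site could carry a hydroxide while both bridges stay intact. In calculations, such an asymmetric closed core can be as intense as an open one, so exceeding your reference would not demonstrate opening. The roughly fourfold gain comes from one high-spin methane monooxygenase model. Its size is unknown for your ligands and spin state, so you need to compute it.

Optimize symmetric closed, asymmetric closed and open versions of the catalyst, varying bridges and terminal protonation and including that hydroxide form. Obtain TD-DFT pre-edges with a single calibration against known complexes, and allow at least 10% in area.

Where both topologies match, turn to their Fe–Fe distances and your EXAFS, remembering that models can be 0.2 Å off. Simulate Mössbauer spectra with each model's two isomer shifts, reliable to around 0.1 mm/s, and your observed quadrupole splitting. Compare both line position and width.

Claim that water opens the core only if an open model fits the three measurements best together. Otherwise, report the better closed model or a tie.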